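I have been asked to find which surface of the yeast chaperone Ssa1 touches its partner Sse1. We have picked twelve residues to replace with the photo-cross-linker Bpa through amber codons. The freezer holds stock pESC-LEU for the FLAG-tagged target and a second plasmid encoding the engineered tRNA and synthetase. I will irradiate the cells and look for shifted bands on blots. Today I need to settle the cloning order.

The backbone has to come first. The LEU2 region of pESC-LEU includes a leucine tRNA gene, starting 463 nucleotides before the start codon, that is reported to greatly reduce Bpa incorporation. If I go straight to mutagenesis, all twelve plasmids will inherit it, and I could mistake poor incorporation for a lack of contact.

I will confirm that HpaI and SfoI cut only within that gene, digest with both, purify the backbone and religate its blunt ends. Then I will sequence the junction and check growth without leucine. Only then will I insert tagged SSA1, ending in a non-amber stop, and make the mutants.

Growth cannot tell me whether Bpa went in, so I will blot a few mutants grown with and without 0.5 mM Bpa. I also want a known contact to give a shift requiring both Bpa and 365 nm light before I trust any blank lane.

The evidence for interference is qualitative, and the mechanism is unknown. Putting one mutant on both stock and repaired backbones would show how much it matters here.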